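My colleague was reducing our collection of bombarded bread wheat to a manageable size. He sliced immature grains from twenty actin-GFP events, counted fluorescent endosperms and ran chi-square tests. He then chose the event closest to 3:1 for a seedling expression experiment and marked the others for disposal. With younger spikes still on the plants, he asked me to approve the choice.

I would hold off on disposal. His counts support one locus expressing in endosperm, but the experiment depends on expression in seedlings. In this kind of wheat, endosperm scores run about a tenth too high on average, constitutive promoter notwithstanding. The loss is concentrated in certain events, a few of which have entirely dark embryos, and a good fit to 3:1 does not clear an event. Keeping just one therefore risks the whole experiment.

He should harvest the younger spikes 20–25 days after anthesis, isolate embryos from both fluorescent and dark grains, and germinate them for a few days, keeping each linked to its endosperm score. For each candidate, he should divide the number positive in both tissues by the number positive in endosperm. That fraction replaces the rough average, which may not transfer to our cultivar. Even with no mismatches among n positives, failure could be as high as about 3/n at 95% confidence.

I would approve several events with high fractions, selected on seedling fluorescence and rechecked a generation later.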